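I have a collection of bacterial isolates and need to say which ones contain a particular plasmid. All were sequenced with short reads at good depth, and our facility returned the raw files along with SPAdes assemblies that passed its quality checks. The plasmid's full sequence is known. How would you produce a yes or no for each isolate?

Most people search the contigs and, finding nothing, inspect the assembly graph. The flaw is that both derive from one simplification process, which can delete a plasmid outright while the evidence for it sits in the reads. Good sequencing depth does not prevent this.

Use that search to collect positives, then take all remaining isolates further.

1. Add the plasmid sequence to the isolate's assembly and map its trimmed reads to the combination. Reads fitting both are ambiguous.
2. Divide covered plasmid positions by plasmid length, and median plasmid depth by median chromosomal depth.
3. Compare these values with known carriers and noncarriers. Answer yes if nearly the whole plasmid is covered at a depth typical of carriers. A covered transposon alone is insufficient.
4. Try recovering the sequence with plasmidSPAdes. An empty result proves little, since it overlooks plasmids whose coverage resembles the chromosome's.
5. Test doubtful cases by PCR, using the extract you sequenced.

When sufficiently deep data show nothing specific to the plasmid, word your no as "not detected in the reads", since plasmids can also disappear before sequencing.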